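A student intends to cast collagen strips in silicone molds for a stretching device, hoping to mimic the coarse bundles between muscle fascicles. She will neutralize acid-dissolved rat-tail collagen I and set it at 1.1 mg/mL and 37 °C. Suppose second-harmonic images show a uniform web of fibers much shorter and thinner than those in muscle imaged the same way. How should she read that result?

**Does the fine web mean that casting failed?**

No. Dilute collagen gelled this way normally forms a fine, marrow-like mesh. Repeating the recipe more carefully will not supply the bundles she needs.

**Which change should she try first?**

She should crowd the collagen with 8 kDa polyethylene glycol (PEG), which can give long, thick bundles at 100% fractional volume occupancy. The size matters, since heavier PEG yields smaller fibers at equal occupancy. She mixes one volume of 2.25 mg/mL collagen at pH 7.5 with one of about 400 mg/mL PEG in PBS, gels it for an hour at 37 °C and washes twice with PBS. That dose rests on an assumed molecular radius, so she should try concentrations on either side.

**What would justify switching recipes?**

Cell-free pilot strips should show evenly distributed bundles nearer the muscle dimensions than plain strips do. She must also remeasure stiffness, which can rise about fivefold. If both suit the device, she should switch. If clumps form, she should adjust the dose first.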